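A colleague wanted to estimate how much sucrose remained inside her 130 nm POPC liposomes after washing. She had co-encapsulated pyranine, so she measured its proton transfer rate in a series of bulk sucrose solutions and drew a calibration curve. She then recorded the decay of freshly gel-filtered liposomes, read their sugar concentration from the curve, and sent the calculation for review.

Most people would begin with bulk standards, but these can make encapsulation look like extra sugar. Even without sucrose, expect trapped pyranine to transfer protons at roughly 5 ns⁻¹ instead of 9 ns⁻¹, probably owing to membrane contact. That estimate is provisional, so she should measure sugar-free liposomes, then recalibrate using osmotically balanced vesicles of known sucrose content with matched buffer, pH and dye loading. Each standard needs fresh filtration, as external dye masks the slowing. Any follow-up on protons at the bilayer surface would need a tethered dye.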